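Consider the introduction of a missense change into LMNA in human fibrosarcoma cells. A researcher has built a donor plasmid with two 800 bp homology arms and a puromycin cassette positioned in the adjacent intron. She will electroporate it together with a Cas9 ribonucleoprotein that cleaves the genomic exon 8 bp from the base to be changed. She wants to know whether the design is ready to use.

The location of the break decides the matter. When a donor is cut within its homology and the chromosome remains whole, the donor is the molecule being repaired. Nearby edits can then be overwritten, which favors a spacing of about 1 kb. In electroporated fibrosarcoma cells, making that cut before delivery can also reduce integration and targeting.

Here Cas9 breaks the chromosome, and the donor serves as the template. Donor sequence close to the break is the most likely to be copied in, so 8 bp is a good distance. Moving the cut a kilobase away would make the edit harder to recover, and there is no reason to add I-SceI or triple the cell number.

The researcher should proceed in the ordinary way. She confirms that the donor includes a silent change preventing Cas9 cleavage, electroporates it with the ribonucleoprotein, allows recovery and applies puromycin. She then isolates clones, amplifies across both junctions using primers outside the arms, and sequences the edit and any remaining alleles.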